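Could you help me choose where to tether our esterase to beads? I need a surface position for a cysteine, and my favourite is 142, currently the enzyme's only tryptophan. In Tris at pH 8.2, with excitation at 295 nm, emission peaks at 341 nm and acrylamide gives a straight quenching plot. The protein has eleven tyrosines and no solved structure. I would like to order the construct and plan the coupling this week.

Eleven tyrosines at pH 8.2 make me doubt that peak. Protein tyrosines sometimes have a pKa of 7-8, and the resulting tyrosinate absorbs at 295 nm and emits at 340-345 nm. Position 142 could therefore be buried and still give your spectrum, straight quenching plot included. Check before committing to it.

1. Order W142F first, and record it at the same concentration, pH and instrument settings. If it barely emits, interpret your existing data normally.
2. If it emits appreciably, follow its 295 nm absorbance across pH beside free tyrosine. A rise near pH 8 supports tyrosinate, provided you exclude impurities and unfolding.
3. To see position 142 alone, wash a tryptophan auxotroph carrying the original gene, starve it for about 30 minutes, add 7-azatryptophan and induce.
4. Excite at 310 nm and detect near 380 nm, confirming that unlabelled esterase gives no band and labelled esterase has normal kinetics.
5. Fit the anisotropy decay to r(t) = r₀exp(−t/θ).

A correlation time θ near 1 ns indicates mobility, which supports exposure without proving it, so try a small coupling before scaling up.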